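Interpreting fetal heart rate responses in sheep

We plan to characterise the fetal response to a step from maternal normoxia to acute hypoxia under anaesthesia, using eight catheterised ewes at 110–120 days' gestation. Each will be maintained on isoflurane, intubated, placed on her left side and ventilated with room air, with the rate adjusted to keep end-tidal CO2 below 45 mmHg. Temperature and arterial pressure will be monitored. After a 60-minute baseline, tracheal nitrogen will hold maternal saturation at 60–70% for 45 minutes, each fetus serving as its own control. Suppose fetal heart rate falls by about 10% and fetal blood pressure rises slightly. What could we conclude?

A fall in heart rate with a small pressure rise would fit the fetal chemoreflex, in which vagal slowing accompanies peripheral vasoconstriction. Before calling it the response to a step from normoxia, though, I would ask what the ewe's oxygenation was during that first hour.

In an anaesthetised pregnant sheep lying on her side, the rumen and uterus press on the diaphragm, the dependent lung partly collapses, and isoflurane weakens the vasoconstriction that diverts blood from poorly ventilated regions. Room air leaves little reserve. Keeping end-tidal CO2 below 45 mmHg doesn't protect you, because CO2 clearance can look adequate despite substantial shunting. As a rough estimate, her arterial PO2 could be 60–80 mmHg instead of about 100. The fetus is partly buffered against this, but sheep haemoglobin has a fairly low oxygen affinity, and any fall in uterine flow adds to the deficit. I think a mildly hypoxaemic maternal baseline is likely, and using each fetus as its own control simply builds it into the comparison.

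Isoflurane also reaches the fetus and can lower its heart rate and dampen reflexes. Since you want the response under anaesthesia, that mostly limits generalisation. Drift could contribute to a 10% fall, but a stable baseline, prompt onset with nitrogen and recovery afterwards would make that unlikely.

You could conclude that further lowering maternal oxygen under isoflurane was accompanied by modest fetal slowing and a slight pressure rise, compatible with a chemoreflex. You couldn't call it the response from normoxia, since it would probably be a step from mild to more severe hypoxaemia. Take maternal and fetal arterial gases before induction and throughout baseline, then use lung recruitment, PEEP and enough added oxygen to match the conscious values, with maternal PO2 around 100 mmHg. Start the nitrogen only once those are stable, and include a recovery period.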